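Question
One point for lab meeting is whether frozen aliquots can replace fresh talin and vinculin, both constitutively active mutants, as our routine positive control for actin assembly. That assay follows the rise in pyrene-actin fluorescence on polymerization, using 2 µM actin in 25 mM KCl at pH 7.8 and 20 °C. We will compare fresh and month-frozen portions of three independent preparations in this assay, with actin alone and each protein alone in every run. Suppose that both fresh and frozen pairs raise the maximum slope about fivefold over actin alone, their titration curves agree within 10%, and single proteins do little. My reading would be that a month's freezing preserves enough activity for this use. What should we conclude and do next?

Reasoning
Let's see whether the frozen material could look this good while being unfit for the job. My first thought is saturation, because with excess protein, half the activity could disappear without changing the maximum slope. But we have titrations, and a substantial loss would shift the frozen curve towards higher concentrations. Agreement within 10% answers that.

Could freezing create aggregates that nucleate actin or scatter light, imitating the real activity? Then I would expect a frozen protein to give a signal alone, or the pair's concentration dependence to change. Neither happens. An artefact that needs both partners and exactly replaces lost activity across three preparations is far-fetched.

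Variation in the actin could also mislead us, since old seeds or a different batch can change the kinetics. However, actin alone is in every run, and both pairs stand about fivefold above it. Three independent preparations also make one lucky batch an unlikely explanation.

Then there are the conditions. Low salt generally favours electrostatic interactions with actin, so activity at 25 mM KCl might not carry over to physiological salt. Likewise, constitutively active mutants tell us little about whether normal autoinhibition survives freezing. Those points would matter if we were making a claim about cells or regulation. We want a positive control for this very assay, though, and we have tested the same proteins in the same buffer at the same temperature. For that purpose, we don't even need to know whether the faster rise reflects nucleation or elongation. We need a large, reproducible response that depends on the pair, and that is what these results would show.

Your reading also confines itself to a month of storage, which is the period actually tested, so I can't find a gap between the evidence and the claim. I would tell lab meeting with confidence that a month's freezing preserves enough activity for this use, and switch the routine positive control to aliquots frozen and thawed the same way.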